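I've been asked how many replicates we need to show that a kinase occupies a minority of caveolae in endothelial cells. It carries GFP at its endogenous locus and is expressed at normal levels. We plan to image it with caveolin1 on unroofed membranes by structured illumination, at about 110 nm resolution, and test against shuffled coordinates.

Overexpression is the usual objection, but normal expression disposes of that. My concern is that we're equating nearness with membership. Any method blind to that difference counts bystanders, just as a simulated calcium ion can lie at the depth of lipid headgroups without binding them.

Our likely bystander is protein on clathrin coats, which often abut caveolae in fibroblasts. I suspect the same here, with more blur. Shuffling erases that adjacency and a uniform membrane control lacks it, so replicates could simply make a false association more significant.

Even in STED, clathrin proteins and real subset partners can both overlap about 20% of caveolae. So I'll first run a pilot with clathrin as a third colour, scoring caveolae singly. I'll try separating those more than 160 nm from a clathrin edge, vary that unvalidated cutoff, and choose replicate numbers from the variation in that group.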